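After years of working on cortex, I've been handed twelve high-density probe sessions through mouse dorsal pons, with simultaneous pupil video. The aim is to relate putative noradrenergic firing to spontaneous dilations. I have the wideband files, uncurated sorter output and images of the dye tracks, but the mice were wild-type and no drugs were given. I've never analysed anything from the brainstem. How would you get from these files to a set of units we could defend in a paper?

I'd select by anatomy, then physiology, and call the units putative locus coeruleus (LC) neurons. Keep the pupil data hidden until the list is fixed, or the result becomes circular.

Register the tracks to the Allen atlas, staining for tyrosine hydroxylase if tissue survives. The LC is only about 300 micrometres wide, so expect some misses. Refine depth using the quiet fourth ventricle and any jaw-related activity from the mesencephalic trigeminal nucleus, just lateral to LC.

Curate those channels in Phy, starting with refractory contamination below 10%, amplitude cutoff below 0.1 and presence ratio above 0.9. Re-extract waveforms from the wideband files, since filtering distorts width. Look for broad spikes, notched or not, firing around 0.5 to 5 Hz and, if any startling events were logged, a brief burst followed by a pause. Inspect raw traces too, because synchronous LC spikes can defeat sorters.

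If widths overlap, a disproportionately late trough may mark candidates better. Filter copies at 0.3 to 3 kHz, orient the main peak upward and divide onset-to-trough time by onset-to-zero-crossing time. This is unvalidated for probes in mouse LC, so use it only if a distinct high-ratio group appears.

Keep a strict set meeting all criteria and a looser set including border units, and show the result for both, with neighbouring cells as a comparison and mouse as a random effect. Check that spike amplitude holds steady during dilations, since accompanying movement can mimic rate changes.

If few units survive, report LC-region multiunit activity. Claiming noradrenergic identity outright would take new recordings, ideally optotagging in a few Dbh-Cre mice.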